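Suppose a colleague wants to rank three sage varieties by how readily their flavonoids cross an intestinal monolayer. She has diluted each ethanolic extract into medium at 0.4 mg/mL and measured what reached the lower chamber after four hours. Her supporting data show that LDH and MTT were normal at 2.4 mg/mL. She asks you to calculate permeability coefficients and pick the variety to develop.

Before ranking anything, find out whether the cells were intact at 0.4 mg/mL. Her winner could simply be the extract that does the most damage. Leakage from such extracts can peak at intermediate doses and vanish at high ones, possibly because the harmful constituents precipitate. That explanation is unproven, and sage may behave differently, so measure it.

Have her run each extract in twofold steps from 0.05 to 3.2 mg/mL for four hours, at constant ethanol, alongside vehicle and lysis controls. Subtract the vehicle LDH signal from each reading, divide by lysis minus vehicle, and multiply by 100. A dose qualifies only if it and every dose beneath it stay within about 10%. Good MTT values do not rescue a failure.

She should also spin cell-free mixtures gently, looking for a growing percentage loss of absorbance at 370 nm, and spike lysate with extract to detect assay inhibition. If 0.4 fails, repeat transport at a dose that qualifies for all three. Confirm low LDH in the transport wells themselves, and then calculate the ranking.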